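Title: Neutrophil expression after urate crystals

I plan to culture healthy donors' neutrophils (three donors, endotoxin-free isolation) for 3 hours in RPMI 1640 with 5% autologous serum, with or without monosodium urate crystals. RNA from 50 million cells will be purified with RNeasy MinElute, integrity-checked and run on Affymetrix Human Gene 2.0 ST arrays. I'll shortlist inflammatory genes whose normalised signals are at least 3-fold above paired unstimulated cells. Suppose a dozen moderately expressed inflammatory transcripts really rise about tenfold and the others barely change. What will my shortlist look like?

Your shortlist should contain those dozen transcripts, or very nearly all of them, and little else. Moderately expressed genes sit in the useful range of the array, above background and below saturation, so a tenfold rise will be easy to see. Arrays tend to compress ratios, so the measured increases may be roughly five- to eightfold, which still clears your threshold.

With thousands of transcripts screened, it is reasonable to ask whether noise or hybridisation artefacts could put unchanged genes on the list. To do so, they would have to produce a threefold difference, or about 1.6 log2 units. Technical scatter for a well-measured gene after normalisation is roughly 0.2 to 0.3 log2 units, and averaging three donor pairs reduces it further. A chance excursion that large is rare even across the whole array, and you are selecting only among inflammatory genes. Each gene's signal is also summarised from many probes, so one misbehaving probe has little influence. Probe affinity and steady background binding are shared by stimulated and unstimulated samples, and background tends to shrink a ratio. Cross-hybridisation could occasionally lift a close relative of a strongly induced gene, but that requires substantial sequence similarity across many of its probes and would not generate a list of unrelated hits.

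Pairing removes most baseline differences between donors, and the integrity check guards against a badly degraded sample. Because only a dozen transcripts move, the normalisation assumption that most genes are unchanged is also well met.

The expected result therefore stands. You should get about twelve truly induced inflammatory genes, clearly separated from the rest near a ratio of one, with measured fold changes that somewhat understate their real increases.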